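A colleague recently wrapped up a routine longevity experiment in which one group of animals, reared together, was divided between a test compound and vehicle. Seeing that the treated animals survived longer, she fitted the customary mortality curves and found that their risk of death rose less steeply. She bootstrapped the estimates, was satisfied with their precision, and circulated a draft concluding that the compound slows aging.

The draft supports longer survival, but its conclusion about aging is premature. Gompertz slope and baseline estimates trade against each other, so modest changes in when animals die can reassign the benefit while barely altering the hazard ratio. Her bootstrap only reshuffles one cohort and cannot reveal how the next would behave. She should report the hazard ratio and curves, repeat the experiment independently, and restore the claim only if a separate fit shows comparable flattening. Too little is known to predict whether it will, however precise her present estimate.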